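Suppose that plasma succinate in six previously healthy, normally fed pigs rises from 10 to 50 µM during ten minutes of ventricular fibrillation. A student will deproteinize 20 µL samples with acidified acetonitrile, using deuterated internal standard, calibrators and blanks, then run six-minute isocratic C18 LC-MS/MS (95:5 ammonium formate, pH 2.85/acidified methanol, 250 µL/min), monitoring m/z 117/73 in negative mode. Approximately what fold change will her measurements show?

We have a true ratio of 50 over 10, so let's see whether anything between tube and detector bends it. A constant proportional loss cancels, whereas an added background or a mismatch with the internal standard might not.

First we take the acid and solvents. Acidified acetonitrile precipitates protein and stops enzymes while leaving succinic acid dissolved. Acidified methanol can esterify acids, but a few minutes in a mostly aqueous mobile phase will do almost nothing. The deuterium is bound to carbon and should stay put under these mild conditions. An acetonitrile-rich injection could broaden this early peak, and plasma salts could suppress ionization, but the labelled standard elutes almost with the analyte and shares both effects. A small injection or dilution with water keeps the peak tidy.

Next we ask what else gives 117 to 73. Methylmalonate is an isomer of succinate and also loses carbon dioxide, so the transition alone cannot distinguish them. To pull our ratio down to four, it would need to contribute a constant signal equivalent to about 3.3 µM succinate. In healthy, normally fed pigs we would expect roughly a micromolar or less, with no reason to suspect B12 deficiency. Even complete overlap at that level, assuming similar response, gives 51 over 11, or about 4.6. Moreover, an acidic, highly aqueous C18 method can usually separate the two, which one injection of methylmalonate would confirm. Any comparable succinate background from reagents or tubes would show in her blanks.

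Her measurements should therefore show approximately a fivefold rise, from about 10 to about 50 µM.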